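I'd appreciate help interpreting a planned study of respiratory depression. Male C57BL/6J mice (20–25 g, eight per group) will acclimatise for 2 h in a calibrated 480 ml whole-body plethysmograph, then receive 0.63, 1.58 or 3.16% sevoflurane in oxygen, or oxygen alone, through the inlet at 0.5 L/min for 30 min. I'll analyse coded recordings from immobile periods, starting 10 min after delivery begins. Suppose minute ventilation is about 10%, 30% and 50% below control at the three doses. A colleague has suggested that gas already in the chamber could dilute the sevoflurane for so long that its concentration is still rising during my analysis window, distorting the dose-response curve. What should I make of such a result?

Your colleague's concern depends on how quickly the chamber exchanges its gas. With 480 ml flushed at 500 ml/min, the time constant is about one minute, so a mixed chamber reaches 95% of the inlet concentration in three minutes and over 99.99% in ten. To remain even 10% short when analysis starts, exchange would have to be about four times slower. That would take a substantial plumbing or mixing fault. Sevoflurane is also poorly soluble in blood, so the mouse follows quickly.

The readout itself deserves a thought. The pressure signal comes largely from warming and humidifying inspired gas, so a mouse that cools under anaesthesia appears to take smaller breaths. In a room-temperature chamber, the error is roughly 5–10% per degree of uncorrected cooling. Two degrees could make a true 40% fall look like 50%. However, if ventilation were really unchanged, you would expect a normal breathing rate with a gradually shrinking signal, and halving that signal would need roughly six to eight degrees of cooling averaged over your window. That is unlikely in this short exposure.

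I would read your result as dose-dependent respiratory depression by sevoflurane, measured at effectively stable chamber concentrations, and keep the ten-minute start. Keep the mice warm and use measured body temperature in the volume calculation, since the percentages could otherwise be overstated, especially at the higher doses. Report breathing rate alongside tidal volume, because rate does not depend on that correction.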